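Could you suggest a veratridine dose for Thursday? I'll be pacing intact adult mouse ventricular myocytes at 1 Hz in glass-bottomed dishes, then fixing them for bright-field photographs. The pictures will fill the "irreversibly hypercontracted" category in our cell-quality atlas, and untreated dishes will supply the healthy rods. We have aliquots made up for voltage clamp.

Borrowing a dose from a tightly controlled preparation normally makes me hesitate, because small effects can snowball once the control is gone. In paced mouse myocytes, about 20 nmol/L veratridine can already provoke extra calcium transients, probably because sodium accumulates over successive beats and calcium follows. Higher doses cause irreversible overload, so a micromolar clamp dose can ruin a rescue experiment.

That only costs you something if the cells have to keep beating or recover, though. You want them irreversibly hypercontracted, and you are drawing no conclusion about how much drug that takes. Overload may well happen, and it would supply just the cells you need.

Use your aliquots at the usual micromolar concentration, with no nanomolar titration. Pace until the cells have hypercontracted, then fix and photograph them as planned.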